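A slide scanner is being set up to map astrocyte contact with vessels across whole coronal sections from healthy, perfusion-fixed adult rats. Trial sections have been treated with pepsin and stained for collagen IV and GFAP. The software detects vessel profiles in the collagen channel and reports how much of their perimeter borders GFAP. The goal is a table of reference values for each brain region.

A profile is detected only if it stains, yet GFAP-rich rat vessels often remain collagen-negative after pepsin. If a fraction f of perimeter goes undetected, with coverage m against v elsewhere, then

True coverage = (1 − f)v + fm.

The scanner reports v, falling short by f(m − v). Nobody has established f, so detect profiles with an independent vessel label and compare the results. Check that this label crosses GFAP-dense stretches and preserves GFAP relative to ordinary fixation, since mouse vessels can escape tomato lectin and mouse GFAP area can fall after fluorescent gelatin.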